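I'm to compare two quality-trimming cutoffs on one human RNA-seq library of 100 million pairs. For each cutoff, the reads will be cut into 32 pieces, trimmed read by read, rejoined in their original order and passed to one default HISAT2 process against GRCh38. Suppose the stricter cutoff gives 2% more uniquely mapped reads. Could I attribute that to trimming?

Thirty-two pieces gives me pause. Dividing data can change the answer when a program learns from its input, since each copy learns from only a fraction. HISAT2 learns splice junctions, and aligning in chunks can raise unique reads by about this much, probably because each chunk misses alternative placements.

But that requires separate aligner processes, each seeing part of the library. My pieces exist only during trimming, where a fixed cutoff treats a read identically whichever file holds it. HISAT2 receives the whole library, just as if it had never been divided.

So yes, I could credit the cutoff. I'll run both versions as planned and compare the alignment summaries directly.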